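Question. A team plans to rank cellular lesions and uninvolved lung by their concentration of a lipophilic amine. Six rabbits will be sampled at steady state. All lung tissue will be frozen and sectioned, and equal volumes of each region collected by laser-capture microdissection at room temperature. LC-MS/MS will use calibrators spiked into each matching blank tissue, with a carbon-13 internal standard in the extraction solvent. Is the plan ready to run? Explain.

Model answer. Unequal ion suppression is the obvious concern, but the matched calibrators and labelled standard take care of it.

The weakness is that the samples pass through steps that the standards never experience. A standard can only account for what happens after it is added, and something freshly spiked may extract more easily than something long embedded. If two materials suffer different unseen losses, that difference is reported as a difference in content.

Here only the dosed drug is sectioned, waits on the microscope and has to be released from the cells that accumulated it. Microdissection can under-measure a lipophilic amine severalfold more in lesions than in lung, probably through instability or incomplete extraction. The evidence is narrow, so this drug may behave differently. But if lesions really held twice as much as lung and were recovered a quarter as well, they would appear to hold half as much. All six rabbits could agree on that reversed ranking.

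The plan is therefore not ready until each tissue is anchored to conventional homogenates from the same animals. The team should reserve lung and hand-dissected lesions, trimmed of surrounding lung, and keep the sections' time at room temperature short. For each tissue, they should calculate f, the geometric mean of the per-animal ratios of microdissected to homogenate concentration, with a confidence interval. The ranking should rest on the raw lesion-to-lung ratio multiplied by f(lung)/f(lesion), with the uncertainty of both factors included.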